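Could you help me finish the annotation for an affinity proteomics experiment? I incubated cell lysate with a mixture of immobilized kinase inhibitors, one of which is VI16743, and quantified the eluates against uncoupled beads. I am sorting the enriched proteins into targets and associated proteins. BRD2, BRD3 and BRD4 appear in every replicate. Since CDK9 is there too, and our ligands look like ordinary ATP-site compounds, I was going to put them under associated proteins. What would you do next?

First, move all three to "putative direct binders; indirect capture not excluded." VI16743 and other, unrelated kinase ligands enrich this family, and inhibitors can occupy bromodomain pockets without visibly mimicking acetyl-lysine. Your mixture would collect CDK9 anyway, while BRD2 and BRD3 lack BRD4's CDK9-recruiting motif.

Then, because enrichment is your only evidence, run one dose series with a BET inhibitor and another with a selective CDK9 inhibitor. Strengthen the call for proteins that the BET inhibitor removes and that remain after CDK9 has gone. Reassign as partners any that track CDK9 in the second series.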